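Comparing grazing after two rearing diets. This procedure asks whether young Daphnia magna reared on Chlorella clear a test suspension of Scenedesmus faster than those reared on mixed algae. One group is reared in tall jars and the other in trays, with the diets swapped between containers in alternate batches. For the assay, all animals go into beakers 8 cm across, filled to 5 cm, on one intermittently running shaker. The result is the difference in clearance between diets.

1. Confirm the assay beakers and fill. Daphnia clear less in deep, narrow water than in the same volume spread wide, which matters when groups are measured in different shapes. Here both share vessel, depth and mixing, so no shape correction or extra vessel comparison is needed.

2. Put equal numbers of size-matched animals in each grazed beaker, because body size and crowding affect feeding.

3. Fill grazed and animal-free beakers from one suspension, so that all start alike and the blanks account for algal growth.

4. Randomise shaker positions, so that neither diet consistently receives more light.

5. After a fixed time, resuspend the algae and count them, since settled cells would otherwise appear eaten.

6. Calculate clearance per animal as V × ln(B/G)/(n × t). Here V is volume, n is animal number, t is time, and B and G are final blank and grazed cell densities.

7. Compare the diets directly across batches, and report the beaker dimensions and shaking schedule, because the rates belong to that setup.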